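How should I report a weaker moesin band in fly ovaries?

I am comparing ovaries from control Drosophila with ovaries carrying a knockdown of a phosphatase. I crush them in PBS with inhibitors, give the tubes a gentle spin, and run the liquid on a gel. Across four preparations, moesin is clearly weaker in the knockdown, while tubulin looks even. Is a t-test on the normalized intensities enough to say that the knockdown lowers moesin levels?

Best answer: A t-test would only show that the liquid contains less moesin. Moesin binds membranes and actin, and PBS leaves those structures able to sediment. If the knockdown sends more of it to the bottom of the tube, the band could halve with no protein lost. That bias would recur in every replicate, however even the tubulin.

The most useful experiment is to boil ovaries directly in SDS sample buffer and blot them without spinning. This gives the total.

Alongside it, make your PBS homogenate, reserve some input, and spin as usual. Bring the pellet to the same volume as the supernatant, boil both in sample buffer, and load identical volumes. The two signals should add up to roughly the equivalent input. Divide the pellet signal by their sum to get the share that sedimented.

Report lower levels if the total drops, and redistribution if the share rises. You may find both. If the share proves negligible or equal in the two groups, your existing blots are adequate.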